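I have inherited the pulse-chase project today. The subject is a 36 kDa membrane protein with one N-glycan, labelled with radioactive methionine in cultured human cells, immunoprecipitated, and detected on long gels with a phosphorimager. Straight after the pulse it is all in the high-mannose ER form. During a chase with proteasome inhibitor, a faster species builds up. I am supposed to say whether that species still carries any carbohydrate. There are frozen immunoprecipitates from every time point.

My first thought is to put a PNGase F digest next to the chase sample and see whether they match. But what would a match mean? Unless I know that a protein with one sugar runs somewhere else, very little.

So I need a one-sugar marker, and Endo H will make it from the pulse sample by cutting off everything except the innermost GlcNAc. I am tempted to dismiss 203 Da as invisible, since it is under 1% of the protein. However, migration reflects shape, charge and bound detergent as well as mass, and that stub can visibly slow a membrane protein in this size range. The separation happens in the gel, so the reasoning holds for a phosphorimager just as for a Western blot.

I will elute the pulse material in 1% SDS, at room temperature if heat aggregates it, and make three aliquots. One stays untreated, one gets Endo H, and one gets nonionic detergent to relieve SDS inhibition, followed by PNGase F. Both reactions must finish. I will load them in that order, then the late chase sample, then a PNGase F digest of the chase sample. I want narrow bands with similar counts, because a heavy band would swallow the gap.

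Before looking at the chase, I will ask whether the Endo H product sits just above the PNGase F product on repeat gels. Support for such resolution is thin, and mine may fail. In that case I report that one sugar and none are indistinguishable here.

If the gap holds, alignment with the lower marker favours full removal, and a position above it suggests leftover carbohydrate. Movement of the chase band after digestion would confirm a glycan. Staying put would settle nothing, as single GlcNAc stubs resist PNGase F and tiny shifts can be missed.

I should also note that the enzyme's asparagine-to-aspartate conversion may contribute to the spacing. Naming the sugars would require mass spectrometry or NMR.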